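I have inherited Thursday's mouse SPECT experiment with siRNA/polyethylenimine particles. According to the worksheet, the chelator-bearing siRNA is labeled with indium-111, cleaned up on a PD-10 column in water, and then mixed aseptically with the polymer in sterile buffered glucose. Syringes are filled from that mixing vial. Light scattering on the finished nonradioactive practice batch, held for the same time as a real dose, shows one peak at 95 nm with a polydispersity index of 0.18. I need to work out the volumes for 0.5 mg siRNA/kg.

The column comes before the polymer, so only dissolved siRNA ever touches the resin. That settles my main question.

Had the assembled complexes been desalted into PBS, I would worry about the cleanup creating micron-sized clumps that could stick in lung capillaries. I would then put the pool through 0.22 µm PVDF and base the dose on whatever came through. Here the particles form after purification and stay in glucose. The practice measurement also describes the final preparation, and it shows a single population with a polydispersity comfortably below 0.3. I have no reason to add a step.

I will follow the worksheet. I'll check radiochemical purity, measure the siRNA recovered from the column, and divide the amount used by the final mixing volume to get its concentration. Each injection is then 0.5 mg/kg × body mass ÷ that concentration. If I mix at 0.1 mg/mL, a 20 g mouse gets 100 µL. I still need to confirm that this fits our volume limit and supplies enough indium for the camera.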